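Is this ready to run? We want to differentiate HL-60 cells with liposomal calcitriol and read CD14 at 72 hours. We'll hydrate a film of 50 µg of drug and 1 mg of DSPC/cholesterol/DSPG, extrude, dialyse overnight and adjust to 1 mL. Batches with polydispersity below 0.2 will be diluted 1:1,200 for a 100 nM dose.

Your acceptance test describes the container, while your experiment depends on the contents. The two can part company whenever a preparation is filtered or washed, because unincorporated material goes and the container remains.

In your case, uniform vesicles will emerge with about 2% of the calcitriol, probably because DSPC's saturated chains pack too densely for it. Your 100 nM would be nearer 2 nM, and you might blame weak CD14 staining on the cells.

Before running it, swap DSPC for unsaturated DOPC, which retains about 60% at much the same size and zeta potential. A cationic DSPC version would load just as badly. Measure calcitriol by reversed-phase chromatography before extrusion and after dialysis, expecting a final stock near 70 µM. Then dilute according to the measured value, about 1:700, and give control wells an equal amount of empty liposomes.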